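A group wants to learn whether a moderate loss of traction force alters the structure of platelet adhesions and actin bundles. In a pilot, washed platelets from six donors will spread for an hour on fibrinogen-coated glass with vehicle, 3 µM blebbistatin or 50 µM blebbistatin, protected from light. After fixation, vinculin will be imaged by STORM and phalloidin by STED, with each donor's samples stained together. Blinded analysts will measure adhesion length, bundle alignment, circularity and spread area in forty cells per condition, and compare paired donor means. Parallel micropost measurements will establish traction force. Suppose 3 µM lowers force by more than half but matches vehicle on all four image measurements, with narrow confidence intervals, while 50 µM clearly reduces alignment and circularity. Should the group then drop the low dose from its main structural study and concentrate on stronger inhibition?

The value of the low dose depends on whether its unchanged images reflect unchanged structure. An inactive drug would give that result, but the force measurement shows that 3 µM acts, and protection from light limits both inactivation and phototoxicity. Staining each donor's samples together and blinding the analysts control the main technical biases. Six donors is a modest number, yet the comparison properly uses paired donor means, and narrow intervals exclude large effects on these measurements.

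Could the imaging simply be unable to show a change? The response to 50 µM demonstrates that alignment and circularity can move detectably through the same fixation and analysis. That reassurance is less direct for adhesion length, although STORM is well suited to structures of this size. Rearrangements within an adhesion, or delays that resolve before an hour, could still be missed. A delay would need earlier samples, so the conclusion should be stated for one hour. Internal rearrangement, though, is part of the very question being asked. Would any planned measurement move if an adhesion kept its length while its vinculin spread out, or a bundle kept its direction while its filaments loosened? None would, however narrow its interval. Since vinculin recruitment and actin bundling both respond to myosin tension, the pilot may have overlooked the features most sensitive to a partial loss.

STORM and STED already record information at that scale. The analysts can measure the area and localisation density of vinculin nanoclusters within adhesions, and integrated phalloidin intensity per bundle width, provided each donor's samples were imaged with matching settings. Looser packing is the likely direction, although that expectation comes from a small amount of experimental data on such platelets and cannot be inferred from these results. Comparing paired donor means in the existing images would test it.

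The group should keep 3 µM and make these packing measurements the main readouts, with 50 µM retained as a reference for severe disruption.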